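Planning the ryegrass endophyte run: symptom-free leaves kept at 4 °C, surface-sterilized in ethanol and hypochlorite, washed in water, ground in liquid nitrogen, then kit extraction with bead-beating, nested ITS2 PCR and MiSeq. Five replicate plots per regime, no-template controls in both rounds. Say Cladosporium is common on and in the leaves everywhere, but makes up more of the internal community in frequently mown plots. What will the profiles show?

Since Cladosporium lives on the leaves as well as in them, I first wonder how much surface DNA will reach the PCR. As a rough estimate, a gram of leaf might carry 10,000 to 100,000 surface fungal cells. Ethanol wets the waxy surface, hypochlorite both kills cells and degrades exposed DNA, and rinsing removes loosened material. If that eliminates around 99% of the amplifiable template, 100 to 1,000 genome equivalents remain, against perhaps 10,000 to 100,000 inside. Carryover would then be around a percent of the signal, or nearer ten percent in an unfavourable case. To erase or reverse a clear internal difference, it would have to approach the size of that difference and be heavier in the less mown plots. That seems unlikely with identically treated, intact leaves.

I also wonder whether the nested PCR could flatten the contrast. Extracting 100 mg and amplifying a few percent of the eluate gives roughly tens to hundreds of fungal genomes, each with dozens of ITS copies. Rare taxa may drop out, but a common one will be well represented. The second round will probably plateau, which equalizes total yield while largely preserving the ordering of a given taxon's share across samples. Amplification bias should be similar between regimes.

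I expect the profiles to show Cladosporium in all regimes, with a higher share of fungal reads in the frequently mown plots, reflecting the internal difference. The percentages will be approximate and will describe relative abundance, so they won't establish greater fungal biomass. I would run it as planned. The no-template controls cover PCR contamination only, so amplifying a final rinse is a cheap additional check on loose surface DNA.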